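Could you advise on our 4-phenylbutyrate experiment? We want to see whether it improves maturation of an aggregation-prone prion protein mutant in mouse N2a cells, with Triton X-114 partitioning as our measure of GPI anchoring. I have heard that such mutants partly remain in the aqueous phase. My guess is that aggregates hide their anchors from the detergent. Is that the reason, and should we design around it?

Yes, design around it. Some of these mutants do leave a sizeable aqueous pool in N2a lysates even though they carry anchors. Aggregation is the probable cause, but nobody should assume that the anchors are buried. That pool might instead be unanchored protein. Either way, a drug-induced change in partitioning cannot by itself mean more anchoring.

For treated and untreated cells, combine 120 µL of lysate in 2% Triton X-114 with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 buffer, separate at 37°C, and discard the aqueous phase. Do not digest earlier, since dilution alone leaves phosphatidylinositol-specific phospholipase C (PIPLC) ineffective.

Add 550 µL of 0.1% buffer to the detergent phase and clear it on ice. Incubate matched samples with and without 8 U PIPLC for 2.5 hours at room temperature, separate, and look for enzyme-dependent loss from detergent. Recovery is too incomplete to give a percentage anchored, so use this to establish anchor presence and score maturation separately by Endo H resistance.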